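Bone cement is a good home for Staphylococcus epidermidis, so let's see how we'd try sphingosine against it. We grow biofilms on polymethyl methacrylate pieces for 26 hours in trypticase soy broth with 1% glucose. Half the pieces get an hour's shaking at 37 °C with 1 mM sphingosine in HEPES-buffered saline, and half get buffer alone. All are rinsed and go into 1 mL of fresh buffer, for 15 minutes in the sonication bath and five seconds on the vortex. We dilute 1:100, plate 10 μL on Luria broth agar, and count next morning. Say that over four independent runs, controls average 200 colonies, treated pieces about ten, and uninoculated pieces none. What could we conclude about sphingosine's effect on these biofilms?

Sonication and vortexing shake attached bacteria into the buffer, and each viable cell or small clump then grows into a colony. Our counts therefore measure the live bacteria we can recover from a piece of cement. Plating 10 μL of a 1:100 dilution samples one ten-thousandth of the original millilitre, so 200 colonies represent about 2 million colony-forming units per piece, and ten represent about 100,000.

We might wonder whether sphingosine travels with the sample and stops colonies growing, exaggerating the effect. For that, an inhibitory amount would have to reach the agar. Even if roughly 10 μL of treatment solution clung to an unrinsed piece, we would have about 10 μM in the sonication tube and 0.1 μM after dilution, below the micromolar levels at which it acts. Rinsing cuts that liquid carryover much further, and the plated drop then spreads into the agar, so this is an unlikely explanation for our missing colonies.

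We can conclude that an hour with 1 mM sphingosine reduces the viable bacteria recovered from these biofilms by about 95%, which is twentyfold, or 1.3 logs. A count of ten is imprecise, but the difference across four runs far exceeds counting noise. Our controls had the same shaking and rinsing, and the clean blanks argue against contamination. Whether the lost cells were killed in place or detached, sphingosine substantially reduced these young biofilms, with about one in twenty colony-forming units remaining.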